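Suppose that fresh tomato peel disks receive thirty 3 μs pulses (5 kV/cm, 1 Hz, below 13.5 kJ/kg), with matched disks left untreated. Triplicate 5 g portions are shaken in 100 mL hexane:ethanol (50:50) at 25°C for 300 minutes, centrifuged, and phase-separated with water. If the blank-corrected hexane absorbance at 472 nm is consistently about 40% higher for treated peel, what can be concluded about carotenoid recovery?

Short, strong electric pulses open pores in cell membranes, giving solvent easier access to the chromoplasts where carotenoids are stored. Ethanol helps penetrate the wet tissue, and adding water leaves the pigments in the hexane layer. Absorbance there at 472 nm is proportional to carotenoid concentration, which in red tomato peel is mostly lycopene.

Could the pulses have changed the pigments enough to mislead us? The total exposure is only 90 μs, and 13.5 kJ/kg would warm wet tissue by roughly 3°C at most, far too little for appreciable thermal damage. Moreover, oxidation bleaches lycopene, and conversion of the predominant all-trans form to cis isomers lowers its absorbance at this wavelength. Either change would shrink the observed gain, so neither can account for it.

With equal peel masses and hexane volumes, we can conclude that pulsing increased carotenoid recovery by about 40%, expressed as lycopene equivalents, under these extraction conditions. The natural explanation is that permeabilized cells released more of the pigment they already contained.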